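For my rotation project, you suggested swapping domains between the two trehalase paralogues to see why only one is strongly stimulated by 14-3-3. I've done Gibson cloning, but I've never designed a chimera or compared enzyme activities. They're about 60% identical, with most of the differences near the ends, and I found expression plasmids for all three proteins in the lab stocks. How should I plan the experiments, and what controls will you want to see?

Start by reproducing the difference with the two wild-type enzymes, then swap the ends. My first bet is the N-terminus, because in yeast Nth1 that is where the PKA sites that bind 14-3-3 lie. Protein from E. coli won't be phosphorylated, so treat it with PKA and Mg-ATP, and confirm the modification by Phos-tag gel or mass spectrometry.

While you purify the parents, align their sequences and compare AlphaFold models. Put junctions in stretches that are identical in both, outside helices and strands, and keep any calcium-binding motif intact. Make four chimeras by Gibson, exchanging each end in both directions, with the same vector and tag throughout, and sequence them. Reciprocal swaps matter because losing stimulation could just mean a damaged protein, whereas gaining it is persuasive.

Measure glucose release with a glucose oxidase/peroxidase kit. Try pH 7, 30 °C and 30 to 50 mM trehalose, heat-stopping samples at several times over 20 minutes, and dilute the enzyme until the rate is linear and proportional to the amount added. Keep calcium constant, since it can stimulate these enzymes too. Test each protein with and without phosphorylation, and with and without a few micromolar 14-3-3. Then titrate 14-3-3 to distinguish weaker binding from a lower maximal response.

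I'll want to see both parents in every run, a glucose standard curve, and blanks without trehalose and without trehalase, the latter still containing PKA and 14-3-3. Bring a Coomassie gel and sizing traces to show that the proteins are intact and unaggregated, and aim for three experiments across at least two preparations. Report basal and stimulated specific activities alongside fold stimulation, because a chimera that is already fully active also looks unresponsive.

If one end transfers the response, subdivide it. If neither does, swap both together, and use a 14-3-3 pull-down to see whether binding transferred without activation.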